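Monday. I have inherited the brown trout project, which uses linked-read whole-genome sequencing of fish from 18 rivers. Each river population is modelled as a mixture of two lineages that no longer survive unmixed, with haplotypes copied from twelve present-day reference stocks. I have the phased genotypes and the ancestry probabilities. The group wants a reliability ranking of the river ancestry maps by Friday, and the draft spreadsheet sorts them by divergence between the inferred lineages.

What actually lets this model tell two lineages apart? It needs them to copy differently from the reference stocks. If each stock is about equally related to both, even a deep split will be hard to resolve, however good the sequencing. Divergence should help with everything else fixed, but my rivers differ in dates, proportions and donor quality. I should expect little trend with source Fst and measure the panel contrast, Rst.

First I will build partial source genomes, giving each segment to its likeliest ancestry. Rivers with almost nothing assigned to the minor lineage get set aside, since their Fst means nothing.

Next I need Fst (F) between lineages a and b, and from each to every stock p. Source sample sizes change along the genome, so I will use Weir–Cockerham with site-specific counts, summing numerators and denominators over sites before dividing.

The key column is then:

Rst = mean over stocks of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

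Beside it goes expected accuracy, from haploid probabilities X at G positions:

E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G].

For diploid calls, I use X = X₁ + X₂ and add 2ΣX₁X₂ to the denominator.

Low accuracy with low Rst suggests inadequate stocks, especially if source Fst is large. Low accuracy with high Rst sends me towards old mixing or a tiny minor contribution.

With no accepted threshold, I can only rank, keeping the same twelve stocks throughout. For the bottom rivers, I will see whether one stock is nearest to both lineages and date the mixing independently. Expected accuracy assumes a correct model and can flatter poor panels, so I will also simulate admixture with the true sources withheld from the donors.

My Friday note must say that Rst has limited supporting evidence and leaves most variation in accuracy unexplained.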